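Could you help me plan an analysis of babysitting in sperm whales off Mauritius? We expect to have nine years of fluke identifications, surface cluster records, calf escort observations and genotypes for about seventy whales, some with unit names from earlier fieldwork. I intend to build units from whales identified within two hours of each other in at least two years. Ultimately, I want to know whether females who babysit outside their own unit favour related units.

Your linking rule gives the same result for whales that occasionally meet as for whales that are nearly inseparable, because time apart never enters it. That matters for what you call "outside their own unit". Two gradually merging units can become one on paper years early, turning care between units into care within one. Hidden merger and subdivision are known from one Eastern Caribbean population, so check for them before scoring any babysitting.

First, run the rule, but treat the output as provisional and save the earlier names.

Second, look inside each unit in every well-observed year. Calculate 2x/(a+b) for each pair, where x is days in a shared surface cluster and a and b are each whale's identification days. Divide this half-weight network by eigenvector modularity. A score above roughly 0.3 suggests subsets, while whales with absolute eigenvector values below 0.1 are uncertainly placed. This is a practical screen, though its benefit when applied to every unit is unproven.

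Third, take subsets from the earlier names or a different year, to avoid circularity. Excluding mother–calf pairs, compare annual same-day identification rates between and within subsets. A large shortfall between them establishes a sighting gap. Whether they really separate, or spread out and are only partly photographed, remains unsettled. Call cohesion unknown where records are too few.

Fourth, leave units without gaps alone. Where distinct units steadily approach constant company, keeping both names and dating the merger is a workable choice, and lets you place each escort record before or after it. Where a gap persists or fluctuates, first try one unit with labelled subsets. There is no established boundary between these cases, so run the kinship and babysitting tests pooled and split.

Finally, one closely related, merging pair can produce most of a weak link between kinship and association, and might do likewise for babysitting. Repeat your between-unit tests without that pair. If the preference disappears, report it as resting on those two units.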